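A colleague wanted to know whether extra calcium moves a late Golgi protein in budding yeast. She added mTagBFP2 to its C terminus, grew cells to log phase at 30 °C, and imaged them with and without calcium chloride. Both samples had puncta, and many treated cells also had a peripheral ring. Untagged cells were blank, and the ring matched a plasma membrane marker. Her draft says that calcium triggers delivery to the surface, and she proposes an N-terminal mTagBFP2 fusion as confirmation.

The conclusion is premature because it rests entirely on mTagBFP2. Many yeast organelle proteins carrying this tag show spurious plasma membrane signal, which can be present in one experiment and gone in the next. One pair of samples can thus look like regulated delivery. Her blank cells exclude only autofluorescence, her marker establishes only the ring's position, and her proposed fusion retains the fluorophore in question. The first three steps below decide her claim.

1. She should exchange mTagBFP2 for GFP while preserving the promoter, linker, C-terminal position and copy number.
2. She should image the two strains side by side, with and without calcium, on at least three separate days, and tabulate the fraction of ringed cells by day. An unrelated mTagBFP2 fusion is a helpful addition, although its lack of rings would not clear her construct.
3. She can claim relocalization if calcium reproducibly induces rings with GFP as well. If only the blue fusion forms them, she should report a probable tag artifact.
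4. She should validate the puncta separately, since internal signal often remains usable. This means comparing them with markers of the late Golgi and of other punctate organelles, in about 30 cells in each of three replicates. Puncta colocalize when they share a z-section and overlap by more than half their area.
5. For each channel, she should divide colocalized puncta by total puncta, relying on the channel with fewer puncta if brightness differs. The targets are above 44% with the intended organelle and below about 5% with others, counting late Golgi and early endosomes as one compartment.

The ring might be real. The artifact is known only qualitatively and has not been examined under stress. GFP can also misplace proteins, which is why agreement between tags carries the weight. Meanwhile, her draft should mention the ring as a suspected artifact and drop the delivery claim. In future, she should keep mTagBFP2 for internal reference markers whose surface signal can be ignored.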